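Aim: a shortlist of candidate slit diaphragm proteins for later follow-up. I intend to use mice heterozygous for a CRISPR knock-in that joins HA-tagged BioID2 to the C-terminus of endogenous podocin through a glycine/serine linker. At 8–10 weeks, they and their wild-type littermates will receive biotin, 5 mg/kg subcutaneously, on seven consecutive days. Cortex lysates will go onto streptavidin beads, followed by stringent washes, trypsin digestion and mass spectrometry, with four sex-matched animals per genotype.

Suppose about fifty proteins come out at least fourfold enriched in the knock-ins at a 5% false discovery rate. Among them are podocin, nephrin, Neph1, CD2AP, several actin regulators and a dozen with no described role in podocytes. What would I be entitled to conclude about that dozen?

I could conclude that the dozen are candidate neighbours of podocin in living podocytes, and that they belong on the slit diaphragm shortlist.

BioID2 biotinylates proteins within roughly 10 nm, somewhat further with a flexible linker, so the list reflects where the fusion spends its time. Might the ligase have kept podocin from reaching the slit diaphragm? If it were stranded in the endoplasmic reticulum or other internal membranes, I would expect a list dominated by chaperones and trafficking proteins. Nephrin alone could have been encountered in transit, but nephrin, Neph1, CD2AP and actin regulators together are the neighbourhood expected of correctly placed podocin. Serious mistargeting is therefore an unlikely explanation, and expression from the endogenous locus also avoids an overexpression artefact.

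The wild-type littermates, given the same biotin, account for naturally biotinylated carboxylases and proteins that stick to the beads. A 5% false discovery rate implies roughly two or three chance entries among the fifty, although these may fall disproportionately among the unfamiliar names.

Proximity accumulated over a week does not establish direct binding or a role in filtration, and the shortlist does not need it to. I will rank the twelve by enrichment, consistency across the four knock-ins and podocyte expression, then take the strongest into co-localization with nephrin and functional follow-up.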